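A plant geneticist would naturally assume that if a leaf-bleaching RNA cannot pass properly between cells, the bleaching around veins that make it will vanish. Yet movement mutants can still bleach, probably because sap and less affected channels deliver the RNA.

Similarly, a biochemist may weaken a contact holding the protein vinculin shut, and still get no droplets with its partner talin, because a second contact keeps it closed. In both cases, a surviving mechanism hides a real loss.

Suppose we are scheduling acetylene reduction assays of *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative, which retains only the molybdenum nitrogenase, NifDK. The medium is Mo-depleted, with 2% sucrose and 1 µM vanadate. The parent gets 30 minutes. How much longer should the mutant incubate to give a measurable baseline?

The question assumes that output ends when its usual source is removed. Any substitute, however, feeds the same signal. Here NifDK corresponds to the sap or the second contact, and subtracting its output as baseline would erase the deleted enzymes' contribution.

Allow no extra time. This mutant accumulates NifDK, plausibly carrying the vanadium cofactor, and can match the parent in both ethylene and ethane fraction, about 0.6%. Ethane therefore cannot identify the protein. For 5 mL at OD600 0.5 under 21 mL of headspace, calibrate for roughly 150 ppm ethylene at 30 minutes. Take background from cell-free blanks, include a ΔnifDK strain, and immunoblot for NifDK.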